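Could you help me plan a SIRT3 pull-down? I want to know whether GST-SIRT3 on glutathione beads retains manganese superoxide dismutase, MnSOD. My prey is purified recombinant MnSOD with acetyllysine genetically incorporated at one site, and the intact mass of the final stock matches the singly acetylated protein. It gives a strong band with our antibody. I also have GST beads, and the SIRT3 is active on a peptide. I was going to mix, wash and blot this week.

Most people would simply mix the proteins in the cold, wash the beads and blot, and that is the right plan here.

Sirtuin pull-downs can mislead when the prey comes from cell lysate, because cellular enzymes may have deacylated it before harvest, leaving plenty of protein that binds poorly. That is when treating living cells with nicotinamide is worthwhile. Your prey is purified, and its mass shows that the acetyl group is on the very material you will add. You can go straight to binding.

1. Prepare cold buffer containing 10 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.1% NP-40 as a starting condition. Do not add NAD⁺, since SIRT3 needs it to remove the acetyl group and you want that group to stay.
2. Spin the MnSOD stock at 14,000 × g for 10 minutes at 4°C to remove aggregates that could settle with the beads.
3. Equilibrate beads carrying about 10 µg GST-SIRT3. Prepare a control with equimolar GST and the same bead volume.
4. Add MnSOD to each resin at a few levels, such as 0.5, 2 and 8 µg in 300 µl. Save an input sample from each, then rotate overnight at 4°C.
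5. Wash five times with cold buffer, working quickly and treating all tubes alike. Elute by heating in SDS sample buffer.
6. Blot inputs and eluates for MnSOD at an unsaturated exposure, and stain for total protein to confirm bait loading. Compare the fraction retained on the two resins, and repeat independently.

Consistent enrichment over GST supports direct binding. If there is none, take it as no stable binding under these conditions, remembering that a short-lived complex can be lost during washing. To learn whether SIRT3 actually deacetylates this site, run a separate reaction with and without NAD⁺ and measure loss of the acetyl group.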